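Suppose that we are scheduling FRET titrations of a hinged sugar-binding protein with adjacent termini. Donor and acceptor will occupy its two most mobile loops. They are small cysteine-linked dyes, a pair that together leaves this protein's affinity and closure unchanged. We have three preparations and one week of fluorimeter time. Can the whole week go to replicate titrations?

Labels on moving parts invite caution, since their bulk can interfere with function. A fluorescent protein joined to a light-driven pump, for example, can extinguish its current. In the ADP-binding protein ParM, two inserted fluorescent proteins probably hinder folding or closure, so screening circular permutants on the termini is the better first investment, even though those ends barely separate.

Such trouble needs an attachment that obstructs the protein. This plan contains no inserted domains, and the actual dyes, in their final combination, preserve binding and closure. No time is needed for an alternative architecture. Devote the week to titrating each preparation independently, from zero sugar to saturation, with the usual buffer blanks. Fit each curve separately, and report the mean affinity and its spread across preparations.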